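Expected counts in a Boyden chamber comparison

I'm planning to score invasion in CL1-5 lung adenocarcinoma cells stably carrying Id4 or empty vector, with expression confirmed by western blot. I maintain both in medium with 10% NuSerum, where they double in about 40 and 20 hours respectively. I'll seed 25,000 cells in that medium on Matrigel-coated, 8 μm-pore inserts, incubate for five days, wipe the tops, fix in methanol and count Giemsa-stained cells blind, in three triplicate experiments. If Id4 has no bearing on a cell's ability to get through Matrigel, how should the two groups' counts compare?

Your count measures how many cells are on the underside of the membrane on day five. That depends on how many were available to cross, how readily each crossed, and how often they divided afterwards. Giemsa staining cannot distinguish a cell that invaded from one born on the lower surface.

Growth matters here because the assay runs for 120 hours in the medium in which you measured the doubling times. Vector cells have time for six doublings, or a 64-fold expansion, while Id4 cells have time for three, or an eightfold expansion. With identical invasive ability, that gives an eightfold difference. It hardly matters when a cell crosses, because its lineage can divide on either side. Blind scoring and repeat experiments would reproduce this bias faithfully.

Crowding could shrink the gap. Unrestricted growth would turn 25,000 vector cells into 1.6 million, far more than a small insert supports, so they will probably slow down first. However, the populations already differ twofold by 40 hours and fourfold by 80 hours, and cells that cross early have fresh space underneath. Crowding is therefore unlikely to erase the difference.

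If Id4 has no effect on invasion, you should still expect substantially fewer Id4 cells, roughly severalfold fewer and down to about one-eighth of the vector count if growth stays exponential. That would look like strong suppression of invasion. To separate the two, shorten the assay to about 16 to 24 hours, when the growth bias is roughly 1.3- to 1.5-fold, and normalize to viable cell numbers in parallel Matrigel-coated wells. If crossing takes longer, arrest both lines with a mitomycin C dose shown to preserve viability and stop division. Only a deficit that remains after this would support an effect on invasion.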